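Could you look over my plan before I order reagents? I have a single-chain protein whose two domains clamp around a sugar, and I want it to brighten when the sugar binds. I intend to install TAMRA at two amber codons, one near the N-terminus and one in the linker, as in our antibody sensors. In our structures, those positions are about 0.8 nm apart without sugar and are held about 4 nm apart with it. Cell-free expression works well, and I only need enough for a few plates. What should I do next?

Go ahead with both dyes. A linker dye is a liability when the dyes stay close enough to quench each other both before and after binding. It then darkens the sensor without adding to the response, and the better starting point is one N-terminal dye beside the tryptophan-rich domain. Your positions, however, move from contact range to about 4 nm apart. Binding should break up the dye pair, so this is quenching you can expect to recover.

1. Express the double-amber construct and purify it through a C-terminal tag. Suppressing two codons lowers the full-length yield, and this tag leaves the truncated chains behind. Your small requirement makes that loss tolerable.

2. Check for one full-length fluorescent band on a gel, and confirm that free dye has been removed, since it would add constant background.

3. At a fixed, low sensor concentration, measure fluorescence without sugar, F0, and with saturating sugar, Fsat. Subtract blanks, match the solvent in both samples, and wait for stable readings. Your response is Fsat/F0.

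4. Measure the same sensor concentration in 7 M guanidine hydrochloride with 100 mM DTT to obtain Fden. The ratio Fden/F0 estimates the ceiling on brightening, and (Fsat − F0)/(Fden − F0) estimates the fraction of quenching that sugar releases. Report the measured response separately from the ceiling.

5. Titrate the sugar across a range that reaches both plateaus, and fit a four-parameter logistic curve to obtain the EC50. Include a sugar that the protein does not bind as a specificity control.

Structures cannot tell you the exact size of the signal, because dyes move on their tethers, so let the third step settle that. If you want direct support for the mechanism, record absorbance spectra of a concentrated sample. Stacked TAMRA dyes show an enhanced shoulder near 520 nm, which should shrink when sugar pulls them apart.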